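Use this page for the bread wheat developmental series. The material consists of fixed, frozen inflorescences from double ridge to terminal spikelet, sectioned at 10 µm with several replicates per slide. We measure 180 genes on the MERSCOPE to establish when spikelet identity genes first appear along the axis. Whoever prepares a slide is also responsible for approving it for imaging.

Every cell in these sections has a wall that clearing reagents are not designed to dissolve. Expect good slides to show visible tissue, and never withhold approval for lack of transparency.

1. Record a baseline before adding probes, using 10× and the DAPI channel. Log the illumination, because brightness comparisons require matching settings.
2. Bleach under light in 70% ethanol for 3–8 hours, reimaging to decide how long. Tissue glow competes with transcript signal.
3. Once the slide is hybridized and embedded, clear with proteinase K at 47 °C for one day. Stop by the clock, since appearance is a poor guide.
4. Keep it at 37 °C in clearing buffer lacking enzyme for one to four days to suit the booking.
5. Repeat the background check on run day, while the slide is unstained. Persistent brightness calls for another 3 hours of bleaching.
6. Stain with DAPI and PolyT. Approve the slide when staining has worked and nuclei show plainly against a reduced background.
7. File the images with the decoding results. Support for these timings is thin, and our own runs must define tolerable background.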